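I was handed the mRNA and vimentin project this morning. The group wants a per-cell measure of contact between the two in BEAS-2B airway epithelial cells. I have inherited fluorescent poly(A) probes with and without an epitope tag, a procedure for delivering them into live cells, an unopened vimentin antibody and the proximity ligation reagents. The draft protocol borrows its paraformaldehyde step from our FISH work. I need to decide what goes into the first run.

Each punctum will come from a chain of events. A probe binds RNA in the living cell, I fix, antibodies find the tag and nearby vimentin, and enzymes ligate and amplify a DNA reporter. Hybridization is therefore over before fixation starts, and I have no reason to copy FISH. I should fix for vimentin.

That points to methanol and acetone. I expect 1% paraformaldehyde to give fewer puncta, whether in PBS or BRB80. My instinct says methanol will wash the RNA out, but probe signal should hold up. I also cannot settle this with a quick stain, since vimentin can look fine in a sample that ligates poorly. I need the puncta themselves.

My first run will go as follows.

1. I will prepare three groups per fixative: tagged probes, untagged probes, and tagged probes in cells exposed to 6 mM acrylamide for 4 hours to disrupt vimentin.
2. All will get 15 minutes in growth medium after delivery.
3. Half will get methanol for 10 minutes, acetone for 2 minutes and three PBS washes. I will use the customary pure solvents at −20 °C.
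4. The rest will get 1% paraformaldehyde in PBS for 10 minutes and 0.2% Triton X-100 for 5.
5. I will titrate the antibodies for ligation, starting with a further two- to twentyfold dilution from staining strength.
6. I will take full-depth stacks of about 30 cells per condition, recording probe volume, puncta per probe volume, and percent of probe volume overlapped by ligation signal.

I want untagged overlap at or below roughly 0.2%, and hardly anything after acrylamide. Real overlap near 10–13% would be unsurprising, as a relative figure. After a repeat, I will commit to whichever preparation gives the most specific signal with RNA and filaments intact.

I cannot predict the gain, since little is known across antibodies. Permeabilization also differs between my arms, so I will not claim that crosslinking explains it.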